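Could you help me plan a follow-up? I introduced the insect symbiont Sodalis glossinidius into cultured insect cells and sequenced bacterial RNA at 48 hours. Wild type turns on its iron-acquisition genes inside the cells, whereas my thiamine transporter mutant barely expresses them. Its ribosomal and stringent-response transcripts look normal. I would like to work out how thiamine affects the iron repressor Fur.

First establish whether your mutant can still induce anything. Quiescent cells can retain normal transcript proportions, including those you checked.

Put an anhydrotetracycline-inducible fluorescent reporter in both strains and verify it in broth. Pulse separate wells just after entry and at 48 hours, plating for viability alongside. Count bacteria with an independent label and calculate the fraction brighter than vehicle controls.

If viable mutants lose their early response while wild type keeps responding, that indicates quiescence. If they keep it, pursue Fur. Evidence for such shutdown comes from one species in macrophages, so yours may differ.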